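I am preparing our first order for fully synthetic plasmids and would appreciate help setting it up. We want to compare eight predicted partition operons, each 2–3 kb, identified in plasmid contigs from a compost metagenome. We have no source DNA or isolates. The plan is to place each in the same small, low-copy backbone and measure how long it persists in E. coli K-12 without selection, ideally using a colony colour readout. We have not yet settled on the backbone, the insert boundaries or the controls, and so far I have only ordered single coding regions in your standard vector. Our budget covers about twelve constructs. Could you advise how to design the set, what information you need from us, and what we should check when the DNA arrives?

I would order the eight candidates, an empty backbone and two positive controls, F sopABC and R1 parMRC. Save the twelfth slot for an ATPase-dead version of your best hit.

Use a chloramphenicol-resistant mini-F with its partition and toxin-antitoxin genes removed, so that it is measurably unstable. Include full lacZ on a constitutive promoter for blue/white scoring without IPTG in a lac deletion host such as DH10B. A par-free mini-R1 is a good alternative if you can borrow a validated one. Have the backbone and controls made and tested first, since a custom vector usually adds setup time and cost.

For the inserts:

- Keep the native sequence and gene spacing, because codon optimisation can destroy internal binding sites.
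- Include about 300 to 500 bp on each side, extending to cover nearby repeats, as the partition site can lie at either end. Check for truncated contigs and exclude neighbouring toxin or replication genes.
- Use one position and orientation, flanked by terminators.
- Add one symmetric, high-affinity lac operator on each side, leaving the replicon, marker and reporter outside. Put lacIq on the backbone, as the host's LacI may not suffice. Type Ia ParB proteins can spread for kilobases, past terminators, and silence backbone genes, making a working cassette look inactive. Bound LacI should block this.

Please send us annotated GenBank files of the complete plasmids, the insertion point, host strain, antibiotic and amount required (a few micrograms is plenty). Mention the metagenomic origin, flag repeats and mark the sequences as not to be altered.

When the DNA arrives:

- Compare whole-plasmid sequencing with your design, especially repeat counts, and check for multimers, which reduce stability.
- Transform, select on 12.5 µg/mL chloramphenicol, confirm blue colonies and freeze stocks.
- Passage three colonies per construct without antibiotic, diluting 1:1,000 daily (ten generations), and plate on nonselective X-gal at 0, 20 and 40 generations. Omit IPTG throughout, as it releases LacI. Patch some to confirm that white means plasmid-free.

A negative may only mean that the native promoter is inactive in E. coli, so retry interesting failures with a weak host promoter. LacI may not stop every ParB, so also check type Ia failures for reduced copy number by qPCR.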